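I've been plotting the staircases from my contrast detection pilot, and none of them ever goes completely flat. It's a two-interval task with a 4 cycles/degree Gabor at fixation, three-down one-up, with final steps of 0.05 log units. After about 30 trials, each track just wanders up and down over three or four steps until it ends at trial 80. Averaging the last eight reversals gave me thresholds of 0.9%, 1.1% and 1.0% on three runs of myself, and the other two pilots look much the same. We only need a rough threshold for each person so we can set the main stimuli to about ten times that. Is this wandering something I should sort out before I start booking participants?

No, that wandering is exactly what a working staircase does, so go ahead and book people. A three-down one-up rule keeps stepping after every error or three consecutive correct answers, so it can never go flat. It hovers around the contrast giving roughly 79% correct, and three or four of your steps span only 0.15 to 0.2 log units.

The better test is repeatability, and 0.9%, 1.1% and 1.0% agree more closely than you need for setting stimuli at about 10% contrast.

For the real sessions, I'd keep your settings and do the following:

- Give 10 to 20 easy practice trials with feedback, so early button errors don't distort the track.
- Run two staircases per person and take the geometric mean. One will do if time is tight.
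- Add another run if the two differ by more than about 0.2 log units, or if a track is still drifting steadily in one direction at the end.

Keep the viewing distance, background luminance and stimulus duration the same as in the main task, so that the threshold carries over.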